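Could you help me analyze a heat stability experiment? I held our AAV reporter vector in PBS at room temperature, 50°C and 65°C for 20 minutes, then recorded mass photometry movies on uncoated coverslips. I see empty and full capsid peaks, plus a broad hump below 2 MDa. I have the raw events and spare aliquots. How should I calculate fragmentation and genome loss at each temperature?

First establish whether that hump is material at all. Capsids repeatedly touching and leaving glass appear to generate false low-mass counts, which a capsid-free blank cannot reproduce.

Replot every sample with negative masses included. In mirrored capsid windows, calculate U = unbinding/(binding + unbinding). If the counts on both sides of zero, out to 2 MDa, track U, suspect background. Subtract neither the negative side nor your room-temperature sample. Above roughly 60°C, VP1/VP2-containing capsids stick and the background shrinks, so damaged vector can look cleaner. VP3-only capsids keep unbinding and look worse. This behavior is known for rAAV8, so check it for your serotype.

Next, measure aliquots with and without nuclease to identify released or tethered DNA. Report fragments only if sedimentation velocity at 230 and 260 nm shows species slower than capsids.

Finally, calculate empty/(empty + full), requiring it to exceed a verified full-only control's mean plus three standard deviations. Preferential loss of full capsids also raises this ratio, so claim ejection only with empty-free starting material or an internal standard.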